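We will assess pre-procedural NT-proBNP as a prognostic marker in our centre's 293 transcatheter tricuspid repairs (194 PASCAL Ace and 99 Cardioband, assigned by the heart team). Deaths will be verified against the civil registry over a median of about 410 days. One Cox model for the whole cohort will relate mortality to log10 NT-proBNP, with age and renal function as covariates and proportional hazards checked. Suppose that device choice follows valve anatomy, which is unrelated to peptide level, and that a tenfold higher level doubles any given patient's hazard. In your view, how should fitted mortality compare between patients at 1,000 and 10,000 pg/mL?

Moving from 1,000 to 10,000 pg/mL is exactly one unit on the log10 scale, so the exponentiated NT-proBNP coefficient gives this comparison directly.

The main question is whether pooling two devices could distort it. For device to confound the association, it would have to be related to peptide level as well as to mortality. Here it follows anatomy that is unrelated to peptide level, so patients with high and low values should receive much the same mix of devices. A mortality difference between devices could still pull a pooled hazard ratio slightly towards one, as the higher-risk patients die first. That effect should be small beside sampling error unless the difference is very large and much of the cohort dies during the roughly 14 months of follow-up. The single model is reasonable, and registry verification makes the outcome dependable.

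At the same age and renal function, patients at 10,000 pg/mL should therefore have about twice the fitted mortality hazard of those at 1,000 pg/mL, with precision set mainly by the number of deaths.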